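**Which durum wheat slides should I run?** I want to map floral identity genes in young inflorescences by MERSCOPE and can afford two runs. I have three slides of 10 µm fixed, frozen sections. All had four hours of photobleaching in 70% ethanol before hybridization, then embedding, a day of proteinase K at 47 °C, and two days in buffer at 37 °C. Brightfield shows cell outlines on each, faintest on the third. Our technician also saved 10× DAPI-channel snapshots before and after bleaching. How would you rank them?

Outlines like those most likely arise because clearing strips protein and lipid while leaving the polysaccharide walls standing. They can persist on perfectly good wheat slides, so choosing the faintest is an unreliable way to pick a winner. Rank by fluorescent background and nuclear contrast, because transcripts must be detected against that background.

Your technician's snapshots are the useful record. Provided the settings matched, they show how much the initial bleach achieved, and four hours is within the usual 3–8. On the day you image, take a third snapshot under the same conditions before any stain goes on. Anything still bright gets a further 3 hours in the photobleacher. Follow with DAPI and PolyT, make sure staining succeeded, and pick the two slides where autofluorescence has subsided and nuclei show best.

Your single day of digestion is enough. Leave the enzyme out, and aim to run within four days of the move to 37 °C.

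Experience here is thin and offers no numerical pass mark. Keep the snapshots to learn which background levels go with good counts and correctly placed markers.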